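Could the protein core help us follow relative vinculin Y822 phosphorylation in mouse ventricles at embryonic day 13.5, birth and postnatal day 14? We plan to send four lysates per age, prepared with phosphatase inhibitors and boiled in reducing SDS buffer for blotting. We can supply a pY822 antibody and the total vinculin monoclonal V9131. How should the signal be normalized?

Thanks for the details. Whenever one monoclonal supplies the denominator, we ask whether it sees the modified protein, since an unrecognised form makes the total read low. In fixed sections of developing heart, V9131 misses the cytoplasmic puncta that hold most pY822, so dividing one image by the other compares different pools.

The suspected explanation, still unproven, needs the protein to retain a conformation that hides the epitope. Your samples will be unfolded by boiling in SDS, and denaturing blots are an appropriate way to follow this particular trend.

We'll therefore normalize as usual. We will load equal protein, keep both signals in the linear range, subtract background, and divide each pY822 band by its total vinculin band. You'll receive values relative to the embryonic mean, and should expect them to decline with age.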